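Dear student,

Sizing DNA repeats by PCR is supposed to reveal which lengths a tissue contains. With very long repeats, though, each reaction can give different peaks, possibly because only a handful of templates amplify. Remeasuring one product conceals this. Checks made downstream of an uncertain step all inherit the same version of it.

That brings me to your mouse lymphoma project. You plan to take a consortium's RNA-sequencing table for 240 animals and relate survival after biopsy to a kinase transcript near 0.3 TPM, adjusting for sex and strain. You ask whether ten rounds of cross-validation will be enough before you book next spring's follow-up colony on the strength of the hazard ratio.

Your table corresponds to that one PCR product, and each round merely remeasures it. In human TCGA data, two standard quantifications of a weak gene can correlate at around 0.4 and tell different survival stories. I can only suspect this in mice, but you could size a colony for an inflated effect, or cancel it over a diminished one.

Before booking, make time for a second quantification. Software repeats itself where PCR does not, so you need a different pipeline, from another release or the raw reads. Commit to a primary source before opening the outcomes. Using exactly the same mice, correlate the versions and count how many animals cross the median. Then fit one Cox specification to each, and report both hazard ratios per standard deviation. If they lead to different decisions, keep the primary estimate, but label it processing-sensitive in your colony request.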